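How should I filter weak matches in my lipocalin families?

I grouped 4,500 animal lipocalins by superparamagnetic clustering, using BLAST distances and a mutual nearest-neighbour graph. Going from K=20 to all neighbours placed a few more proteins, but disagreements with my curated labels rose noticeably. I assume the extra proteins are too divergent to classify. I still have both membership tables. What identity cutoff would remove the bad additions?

A cutoff on the additions could discard good assignments and leave most new errors in place. Larger K also gives established clusters extra edges, so their members can supply most of the added mistakes while newcomers land mostly correctly.

Evidence for that split is limited, so check your tables. Separate proteins clustered in both runs (shared), only the second (gained) and only the first (lost), then count:

Error change = change among shared + errors among gained − former errors among lost.

If the shared term dominates, raise K gradually. Start at K=2 and scan temperature until everything melts. Freeze every cluster that melts without splitting into two or more groups of at least three. Replace each with the member having the smallest summed distance to the rest. Cluster those representatives with the unassigned proteins at K=6, repeating at 20, 64 and all neighbours. Representatives keep their earliest assignment for scoring.

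Compare coverage and error with your fixed-K runs each round, since early mistakes stay frozen too. Stop when additions become too unreliable.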